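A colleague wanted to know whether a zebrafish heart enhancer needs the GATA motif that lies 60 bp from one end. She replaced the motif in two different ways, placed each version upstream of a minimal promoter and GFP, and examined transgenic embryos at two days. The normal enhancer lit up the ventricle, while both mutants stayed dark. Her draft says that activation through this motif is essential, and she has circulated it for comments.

The word "essential" needs more support. Using two replacements makes an accidentally created binding site unlikely, but both could leave a damaged local protein complex that disables the entire enhancer. The remainder might work if that region were gone.

The most useful addition is therefore a truncation. Cut from the nearby end past the motif, preferably to two nested endpoints, since the deeper cut may lose other inputs. Removing just the motif could cause another local disruption. Confirm that both replacements cover the whole motif and preserve spacing, then run them beside the truncations and wild type. Record expressing embryos out of all transgenic embryos, with pattern and strength in each tissue.

If the truncations also lose expression, activating input is supported, although neighboring sites went with them. If the ventricle still glows, the remainder can work without that input, and two explanations need separating.

First, invert roughly 50–80 bp around the motif, with and without a replacement. Repeat with different breakpoints to control for the new junctions. If the unmutated inversion works and the inverted mutant regains expression, local disruption is supported.

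Second, the truncation may have removed a real activator together with a repressor that it normally counters. Before dismissing activation, especially if inversion fails to rescue, mutate neighboring sites alone and together with the original replacement. Increased or restored GFP suggests a repressor.

The evidence for inversion rescue comes from a single site in a conserved limb enhancer, and its mechanism is inferred, so only these constructs can show whether the heart enhancer behaves similarly. For now, the draft should say that substitutions at the motif abolish reporter expression. Any claim about long-range control of the native gene requires editing the endogenous enhancer.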